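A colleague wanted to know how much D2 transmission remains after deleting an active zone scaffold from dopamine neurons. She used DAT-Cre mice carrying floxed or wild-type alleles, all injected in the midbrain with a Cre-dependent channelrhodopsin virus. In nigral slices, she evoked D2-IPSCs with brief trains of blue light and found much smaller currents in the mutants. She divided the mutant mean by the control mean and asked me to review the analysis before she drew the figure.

The usual approach is to divide mutant by control amplitude, and its flaw is that any input spared by the deletion gets counted as surviving transmission. This matters with electrical stimulation, which recruits norepinephrine axons whose transmitter also activates D2 receptors. They can supply around half of a small mutant response. In that setting, one suppresses them with UK14,304 in both genotypes, confirms reversal with idazoxan, and compares the resistant currents.

Her stimulus, however, was light, and the opsin was restricted to dopamine neurons by DAT-Cre. Norepinephrine axons were not being driven, so there is no such contribution to remove. Her ratio is appropriate, and I recommended finishing the work in the ordinary way.

1. Confirm from the records that light intensity, train pattern and expression time were matched, and that opsin expression was comparable between genotypes.
2. Include one cell per slice, recorded with AMPA, NMDA, GABA-A and GABA-B receptors blocked and given at least five minutes to settle after break-in.
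3. Take the average of three stable peaks, evoked a minute apart, for each cell.
4. Average the cells from each mouse, and then average the mice of each genotype.
5. Calculate 100 × mutant mean / control mean, and resample mice to obtain a bootstrap confidence interval.
6. Verify that sulpiride eliminates the small mutant current.
7. Compare responses to 1 and 10 µM dopamine, divided by cell capacitance, to see whether weaker postsynaptic responsiveness could explain the deficit.

My only edits concerned the legend. It should describe the percentage of light-evoked D2 transmission remaining, because receptor current may not be proportional to the dopamine released. It should also avoid claiming that the remainder is independent of the scaffold, as some protein could have persisted. With that wording, she can draw the figure using the calculation she already made.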